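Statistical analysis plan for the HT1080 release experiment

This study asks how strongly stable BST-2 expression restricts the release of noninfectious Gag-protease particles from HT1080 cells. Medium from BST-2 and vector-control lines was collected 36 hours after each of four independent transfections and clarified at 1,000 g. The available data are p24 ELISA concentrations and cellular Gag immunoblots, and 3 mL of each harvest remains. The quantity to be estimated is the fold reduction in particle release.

The primary endpoint will be the control-to-BST-2 ratio of pelleted p24, normalized to cellular Gag. Equal volumes will be ultracentrifuged through 20% sucrose, with recovery across all fractions checked against saved input.

The clarified-medium ratio will be presented only as a probable lower bound. Under restriction, nonpelletable antigen may make up most of the reading, making a thirtyfold particle effect look smaller than tenfold. Reports of this discrepancy are inconsistent, so we will test for it by comparing the proportion of input p24 that pellets from each line.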